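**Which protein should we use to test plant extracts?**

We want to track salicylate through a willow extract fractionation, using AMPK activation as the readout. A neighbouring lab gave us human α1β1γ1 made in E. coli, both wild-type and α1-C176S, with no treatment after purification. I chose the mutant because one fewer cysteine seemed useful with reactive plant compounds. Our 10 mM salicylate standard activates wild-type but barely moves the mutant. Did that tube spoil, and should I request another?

**Best answer**

Another tube will probably behave the same way. Salicylate binds a pocket stabilised by phosphorylated β1-Ser108. Wild-type phosphorylates that site itself in bacteria, on roughly half or more of its molecules. C176S comes out without detectable phosphate there, so even healthy protein should respond weakly.

Blot equal amounts of both stocks. Expect similar total α1 and β1, pSer108 in wild-type alone, and pThr172 in neither. Include CaMKK2-treated wild-type to show that the antibodies work. Then give the mutant A-769662 together with AMP. Synergistic activation tells you that your tube is functional.

To use it on your fractions, incubate it with CaMKK2 and MgATP. This phosphorylates Thr172 and lets the enzyme phosphorylate its own Ser108. Follow both sites until they level off, ideally confirming by mass spectrometry, and retest your standard. Treat wild-type likewise if you want to compare them.

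The evidence for this behaviour is thin and covers only bacterial α1β1γ1, so run the blot before using up any extract.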